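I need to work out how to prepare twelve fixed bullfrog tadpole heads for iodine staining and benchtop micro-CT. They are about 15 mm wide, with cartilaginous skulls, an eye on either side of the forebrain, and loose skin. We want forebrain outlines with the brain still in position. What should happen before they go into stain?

My target sits between two things that could become far denser than it is. Strong absorbers strip the softer X-rays from a beam, and the reconstruction misreads this hardening as a dark band between them.

Fish lenses take up enough iodine to harden the beam, going by pilot observations. I suspect tadpole lenses will too, in which case I could trace a shadow and call it the forebrain's edge. An unstained scan won't warn me, so I'll stain one spare intact and one without lenses, then compare them around the orbits.

If only the intact head streaks, I'll prepare all twelve as for fish. Before staining, I'll nick each corneal margin, cut the lens attachments and lift the lens out, leaving the eye cup so that nothing tugs the brain. Small fish stain through closed skulls within days, so I'll leave these closed too, change the iodine daily and scan at each change.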